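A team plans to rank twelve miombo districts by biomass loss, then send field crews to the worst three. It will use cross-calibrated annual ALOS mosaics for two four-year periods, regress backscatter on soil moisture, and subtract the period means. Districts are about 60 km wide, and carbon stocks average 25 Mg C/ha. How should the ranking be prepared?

Model answer. Places are being compared using a product assembled from pieces recorded on different days. Each piece carries its day's conditions, and subtraction turns those into apparent change. Correcting for the conditions can fail if the values no longer track them closely.

Here the pieces are satellite paths, roughly as wide as a district. A district imaged wetter in the early period will tend to show false loss, and could draw a crew away from real clearing.

Stripes in these mosaics can be only weakly related to soil moisture, probably partly because the provider has already adjusted them, so the regression may leave them in place. The team should find them in the change data. It should calculate annual percentage change for all 16 early–late year pairs, split each map by path combination, and flag segments whose change statistics lie outside the local 10th–90th percentiles. After masking areas flagged in most overlapping windows, it should weight each year by its surviving pairs, build both composites, and confirm that path edges have faded before ranking the districts.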